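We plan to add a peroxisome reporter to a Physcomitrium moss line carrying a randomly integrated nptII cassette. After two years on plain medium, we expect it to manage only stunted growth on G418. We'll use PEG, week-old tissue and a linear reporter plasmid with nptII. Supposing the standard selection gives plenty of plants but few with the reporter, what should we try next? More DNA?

Best answer: Look first at the assumption that your starting material has lost the trait you're selecting for. Reduced function can be ample under favourable conditions. An enzyme missing one of three cysteines that hold its iron-sulfur cluster can remain substantially active once the cluster is rebuilt, probably because excess ingredients fill the weakened site.

Your weakened component is the first nptII cassette. Stunted growth suggests that it still works, and among many regenerating protoplasts, some may make enough enzyme to survive without new DNA. You would count them as transformants and wrongly conclude that the reporter was being lost. More DNA wouldn't remove them.

In Phytophthora sojae, partial nptII silencing causes just this background, whereas a fully silent line can be selected again with fresh nptII despite keeping the old gene. That rests on few lines, so treat it as a lead for moss.

Plate protoplasts given no plasmid on your usual G418 dose, with wild type alongside. Survivors from your line alone would implicate the old cassette. Then subculture several isolates without drug, reject any showing even weak resistance, and require undetectable transcript by RT-PCR. Retransform only one whose no-plasmid plates stay empty while drug-free plates regenerate well. If background persists, switch antibiotics and markers.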